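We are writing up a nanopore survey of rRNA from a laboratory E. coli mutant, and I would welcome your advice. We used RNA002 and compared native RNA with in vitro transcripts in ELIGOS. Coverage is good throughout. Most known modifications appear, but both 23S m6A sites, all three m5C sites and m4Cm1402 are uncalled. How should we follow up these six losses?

Concentrate on A2030, which is provisionally your only candidate. This workflow normally misses m6A1618, the three m5C sites and m4Cm1402 even in wild type, so report those five as undetermined. It normally does call m6A2030, despite the identical chemistry at A1618, so that absence suggests reduced RlmJ methylation.

Experience differs among labs, so first verify this pattern by processing your parental strain identically. Start at an odds ratio of at least 2.5 and an adjusted P of at most 0.00001, tune on known parental sites, and search about five nucleotides to each side.

If the parent shows A2030, compare error rates there. A mutant resembling the unmodified transcript supports loss, one resembling the parent suggests a cutoff artefact, and one in between suggests partial methylation.

Next, sequence rlmJ and its promoter, and confirm by SELECT or oligonucleotide mass spectrometry, preferably with knockout and complemented controls. Losing one site should roughly halve m6A in purified 23S rRNA, although that total cannot tell you which site went.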